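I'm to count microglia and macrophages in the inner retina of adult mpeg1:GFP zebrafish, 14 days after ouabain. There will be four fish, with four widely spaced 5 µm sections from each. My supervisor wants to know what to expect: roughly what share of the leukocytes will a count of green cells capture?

Counting one cell twice is the usual worry, but these sections are too far apart for that.

More interesting is that I'm relying on a reporter after an injury. Labels can fail when cells are in a disturbed state at sampling. At 24–72 hours after ouabain, mpeg1:mCherry misses many apparent macrophages, possibly through delayed or reduced expression. Those days call for counting by L-plastin, with Mpx and H&E to check identity.

My samples come from day 14, however, when mpeg1:GFP and L-plastin overlap completely. I expect green cells to account for essentially all the leukocytes. I'll count intact nuclei within GFP-positive cytoplasm, divide by retinal length along the base of the outer nuclear layer, and report each fish's mean per 100 µm.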